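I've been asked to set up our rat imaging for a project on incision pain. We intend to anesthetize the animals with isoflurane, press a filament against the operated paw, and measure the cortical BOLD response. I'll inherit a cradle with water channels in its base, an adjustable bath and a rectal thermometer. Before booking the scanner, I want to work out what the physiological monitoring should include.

My thermometer won't see underneath the animal. In anesthetized mice, water-heated cradles can produce 45 °C belly contact despite normal rectal readings, which might interfere with pain responses. I can't assume the same number for rats.

If we need water above about 38 °C, I'll calibrate fiber-optic probes in the bore and measure over the channels in a few animals. If everything is within 2 °C of rectal temperature, the cradle stays. Intermediate readings mean warmer surroundings, cooler water and another measurement. At about 40 °C anywhere, I'll move to a grid suspended in a 36 °C air chamber and recheck the rats there.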